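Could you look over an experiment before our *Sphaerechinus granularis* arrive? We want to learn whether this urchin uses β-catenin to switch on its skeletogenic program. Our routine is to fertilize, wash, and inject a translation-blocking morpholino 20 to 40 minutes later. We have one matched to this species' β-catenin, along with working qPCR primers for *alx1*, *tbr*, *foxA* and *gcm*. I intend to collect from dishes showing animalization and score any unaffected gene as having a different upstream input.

Move your main injection to unfertilized eggs. Your routine leaves time for β-catenin to be made, and the morpholino will do nothing to that protein. In *Paracentrotus lividus*, some 20 minutes of translation after fertilization gives skeletogenic qPCR levels close to normal, whereas blocking beforehand abolishes expression. Embryos are animalized either way. You could therefore mistake a delayed injection for an evolutionary difference.

1. Divide each female's eggs between injection before fertilization and injection at a recorded time afterward, with matched control injections.
2. Confirm that the morpholino silences a reporter carrying its binding site.
3. Harvest at late blastula and mesenchyme blastula, staging by the controls.
4. Run all four genes. A drop of more than twofold in *foxA* and *gcm* supports an effective later block, but says nothing about the first minutes.
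5. Examine *tbr* by in situ hybridization, since normal totals can conceal patchy cells that fail to ingress.

Loss confined to the egg injection means that the gene needs β-catenin and a short supply suffices. Treat 20 minutes as a starting guess in *Sphaerechinus*, and vary the delay to calibrate it.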